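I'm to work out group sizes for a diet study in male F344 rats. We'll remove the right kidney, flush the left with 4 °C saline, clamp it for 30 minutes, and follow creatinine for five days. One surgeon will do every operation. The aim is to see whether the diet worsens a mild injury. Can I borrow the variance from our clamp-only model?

Differences between surgeons would be the usual worry, but we have only one. What I can't pass over is that our cooling step also replaces the organ's fluid. Cells without oxygen lose their ion pumping, and an unbuffered substitute for blood probably encourages swelling. Saline is that substitute here, so my "mild" baseline could be substantial, and borrowed numbers would describe the wrong injury.

Cold saline can leave a rat kidney worse off, for longer, than 30 warm, blood-filled minutes. It is similarly harmful at 15 °C, whereas the preservation solution HTK does less damage, especially at 4 °C. Labs disagree, so I'll pilot saline, cold HTK and clamping alone, with creatinine on days 1, 3 and 5. If we need a flush, I'll default to cold HTK. Then I'll take the standard deviation, s, from the chosen procedure and use about 16(s/d)² + 1 rats per group, plus losses, where d is the diet effect worth detecting.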